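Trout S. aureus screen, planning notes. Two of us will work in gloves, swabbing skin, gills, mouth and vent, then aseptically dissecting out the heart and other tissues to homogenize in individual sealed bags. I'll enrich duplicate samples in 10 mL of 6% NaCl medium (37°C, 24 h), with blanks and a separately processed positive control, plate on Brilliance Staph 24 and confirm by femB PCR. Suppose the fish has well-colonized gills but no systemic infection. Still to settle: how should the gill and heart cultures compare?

Let's start with what reaches each broth. The gill swab collects colonized mucus, while the heart of a fish without systemic infection should supply no S. aureus.

We then ask what else differs. The heart lies just behind the gills and passes through a dissection that our blanks never experience, so carryover wouldn't cancel, and enrichment could turn a few stray cells into a positive that femB would confirm. However, the heart is enclosed in its pericardium, and we're removing it aseptically and bagging it separately. Transfer needs a lapse, such as a mucus-covered glove or blade touching it, so we'd expect it only sporadically. Disinfecting the incision site and changing gloves and instruments after swabbing keep it that way.

We're also comparing a swab with a homogenate. Could tissue inhibit growth and make the heart falsely negative? Dilution into broth makes strong inhibition unlikely, and here there are no cells to miss.

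So we expect both gill cultures to give typical, femB-positive colonies and both heart cultures to be negative, with clean blanks and a working positive control. An isolated positive heart would prompt us to check the dissection before claiming systemic infection, since duplicates from one homogenate share any contamination.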